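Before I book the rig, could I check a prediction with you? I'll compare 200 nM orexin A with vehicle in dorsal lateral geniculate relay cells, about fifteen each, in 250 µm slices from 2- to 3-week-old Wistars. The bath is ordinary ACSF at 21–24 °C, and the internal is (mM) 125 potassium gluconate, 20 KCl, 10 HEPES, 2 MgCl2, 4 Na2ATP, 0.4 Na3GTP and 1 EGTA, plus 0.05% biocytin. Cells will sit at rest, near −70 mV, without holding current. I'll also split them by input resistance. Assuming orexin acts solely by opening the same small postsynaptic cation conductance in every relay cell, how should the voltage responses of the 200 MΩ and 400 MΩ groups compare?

The chloride catches my eye first. Your KCl and MgCl2 give 24 mM inside, against roughly 135 mM outside, so it reverses near −44 mV and GABA-A currents will depolarise at rest. Could that inflate the response? Orexin would have to increase GABA release or open chloride channels, and your assumption excludes both. Any standing chloride conductance is already included in the baseline and measured input resistance, and is present with vehicle too, so the internal is fine.

That leaves Ohm's law. Both groups start near −70 mV, so the same cation conductance, reversing near 0 mV, draws the same initial current. Taking 0.2 nS purely as an illustration, that's 14 pA, giving 2.8 mV at 200 MΩ and 5.6 mV at 400 MΩ. Allowing for the shrinking driving force trims those to roughly 2.7 and 5.2 mV.

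I'd therefore expect the 400 MΩ cells to depolarise about twice as much as the 200 MΩ cells, with vehicle responses near zero in both. Go ahead and book the rig.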